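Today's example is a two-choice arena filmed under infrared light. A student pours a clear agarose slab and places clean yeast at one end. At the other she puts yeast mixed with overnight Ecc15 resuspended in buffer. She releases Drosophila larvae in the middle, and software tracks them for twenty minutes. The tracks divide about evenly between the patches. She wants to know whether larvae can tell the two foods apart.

She cannot say yet, because the floor of her arena helps determine what the larvae are offered. Stationary-phase Ecc15 in yeast repels larvae on nutrient agar, yet fails to do so on agarose. The likely reason is that the cells need fresh nutrients to make the cue, and the paste alone will not do. The cue is unidentified, so this is an inference from the effects of substrate and heat killing. Still, it tells her to change the floor before simply filming longer.

First, she should cast the slab from LB agar, using 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter, and check that the camera still detects larvae.

Second, she brings the overnight cells to an OD600 of 200 in PBS and stirs 100 µL into 0.5 g of yeast. Multiplying 200 by 100 µL and dividing by about 500 µL of yeast gives a nominal density of 40.

Third, she places 100 µL of each food on the slab and waits thirty minutes at room temperature. The waiting must happen on the nutrient surface. Thirty minutes works, although it is not a known minimum.

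Fourth, she releases at least forty rinsed second instars and films without visible light for 2.5 hours, scoring the fraction on each patch throughout. Larvae enter contaminated food before rejecting it, so an even split at twenty minutes can become a clear preference by two hours.

Finally, she runs the live mixture on agarose in parallel. On further LB slabs, she replaces it with clean yeast, or with yeast containing heat-killed Ecc15 or harmless E. coli at matched density, none of which should drive larvae away. With sides alternated and triplicate arenas in three independent experiments, she can interpret her tracks.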